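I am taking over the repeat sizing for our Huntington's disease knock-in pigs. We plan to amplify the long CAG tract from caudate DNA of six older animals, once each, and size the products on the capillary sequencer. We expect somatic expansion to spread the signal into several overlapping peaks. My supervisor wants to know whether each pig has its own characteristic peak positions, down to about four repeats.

Before I call a pattern characteristic of a pig, I need to know that the same DNA gives it twice. In R6/1 mouse striatum, repeated PCRs preserve the overall periodicity, but individual peaks differ somewhat in place and height, even from roughly 10,000 genomes. I can't say how far that carries over to pig caudate with our protocol, and six single traces wouldn't tell me.

I'll take one well-expanded extract through seven separate amplifications at our normal input, keeping the sizing and fitting settings fixed. I want to see the same peaks return, with scatter far smaller than four repeats and with stable heights. That would justify one reaction per pig and an occasional repeat.

Anything looser, and I'll start with five PCRs per pig in the hope that the averages settle. If (s/d)² exceeds five, with s my measured standard deviation and d the standard error I want, I'll use that count. Each reaction gets its own run and fit, and each matched peak gets means, standard deviations and a tally of appearances, with sporadic ones marked. The fallback is mean expansion across all six pigs.

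I'll reserve DNA for the seven reactions before promising individual profiles.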